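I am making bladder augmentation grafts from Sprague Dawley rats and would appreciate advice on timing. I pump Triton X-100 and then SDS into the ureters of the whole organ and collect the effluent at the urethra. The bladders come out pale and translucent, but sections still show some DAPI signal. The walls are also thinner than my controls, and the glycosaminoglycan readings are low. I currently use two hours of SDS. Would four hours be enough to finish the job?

Keep SDS at two hours and remove the apex from your next bladders. A thin wall with leftover nuclear material points to poor drainage. When the urethra is the only exit, the organ fills, retains some two to three times more DNA, and loses half or more of the collagen and glycosaminoglycan that free outflow would preserve. Longer SDS treatment in that state removes little extra DNA at a heavy cost in glycosaminoglycans.

Prepare new organs with both ureters attached. Hold them at −80°C for no less than 24 hours, then let them thaw at room temperature. Cut the tip off the dome, place a 26-gauge needle in each ureter, and perfuse at 3 ml/min. Liquid should cross the lumen and fall freely from the cut. Look at it regularly, and reopen or extend the cut at the first sign of bulging or pooling.

The sequence is 1% Triton X-100 (6 hours), deionized water (1 hour), 1% SDS (2 hours) and deionized water again (24 hours).

Next, repeat your DAPI, thickness and glycosaminoglycan measurements, and add collagen and DNA assays, all with native controls. The supporting evidence is modest and the mechanism is unproven, so confirm on your own rig that the nuclear signal disappears while the wall stays close to normal.

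Once drainage is reliable, you can return to timing and choose the briefest SDS treatment that eliminates nuclei. Do not assume that trading an SDS hour for Triton will help. In an open bladder, that tends to leave about twice the DNA and spares no matrix.

Before using the grafts, screen an extract for cytotoxicity and measure their water content. Calculate dry-weight DNA as wet-weight DNA / (1 − water fraction). Even a graft that looks clean can exceed the customary 50 ng/mg dry limit and need nuclease digestion.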